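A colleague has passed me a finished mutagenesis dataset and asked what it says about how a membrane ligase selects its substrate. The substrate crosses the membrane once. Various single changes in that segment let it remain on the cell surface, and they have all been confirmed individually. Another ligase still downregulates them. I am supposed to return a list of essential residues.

I should swap the complete hydrophobic segment for an equal length of valines before calling anything essential. Confirmed, ligase-specific resistance can still come from an added obstacle in a helix that merely needs to be permissive. I will retain the boundary anchors, neighboring regions and cytoplasmic lysines, check surface expression, and compare downregulation with wild type. A susceptible construct would show that the side chains I replaced are unnecessary, though native valines would remain untested. A resistant, well-expressed one would give me grounds to pursue a sequence requirement.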